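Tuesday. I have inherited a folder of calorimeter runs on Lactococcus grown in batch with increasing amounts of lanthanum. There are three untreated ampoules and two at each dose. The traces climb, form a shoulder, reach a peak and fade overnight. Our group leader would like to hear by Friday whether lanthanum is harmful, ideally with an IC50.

An IC50 of what, though? I could score the first exponential climb, but that shoulder suggests two metabolic phases, and lanthanum might affect only the second. The climb could also look normal if maximal rate rose while nutrient affinity fell. I need both quantities for both phases.

I'll redraw heat flow P against running total heat H, keeping that total across phases and trimming the transition and stress tail. Each phase gets its own fit of P = r0·H·(H0 − H)/(H0 − H + Hf), giving me maximal rate r0, exhaustion heat H0 and half-saturation constant Hf. I can only trust the separation if the peak falls comfortably beyond H0/2.

Then I'll calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. Untreated cells give 0.5 for each. Falling x tells me apparent affinity has weakened, even if y holds steady.

Friday's slide will show both coordinates by phase. If y reaches 0.25, I can quote an IC50 for that phase's rate at the control's half-saturating nutrient level. This analysis is lightly tested, so I'll compare every shift with my replicate scatter.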